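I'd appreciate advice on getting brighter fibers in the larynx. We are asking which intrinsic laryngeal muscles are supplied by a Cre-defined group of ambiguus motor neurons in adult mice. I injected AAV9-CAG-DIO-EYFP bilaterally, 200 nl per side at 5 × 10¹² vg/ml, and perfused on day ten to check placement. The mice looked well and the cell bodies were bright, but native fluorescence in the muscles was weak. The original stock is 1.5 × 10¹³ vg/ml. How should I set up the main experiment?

The natural move is to use full-strength stock and wait longer. Do wait three to four weeks, but give less virus. Sudden toxicity has been reported two to three weeks after AAV enters the ventrolateral medulla, and your mice were perfused before that window. Their good health does not establish that even the present dose is tolerated.

Make a tenfold dilution of the original stock in chilled sterile PBS, yielding 1.5 × 10¹² vg/ml. Inject one side at three rostrocaudal levels about 300 µm apart, using 50 nl and a five-minute pause at each. That is roughly 2.3 × 10⁸ vg, under a quarter of your current dose per side.

Get your brightness from anti-GFP immunostaining, which recognizes EYFP, and reduce background in the sections with 0.1% Sudan Black.

These amounts are borrowed from cardiac work and guarantee neither safety nor laryngeal labeling. Test both in a few mice kept to the final time point. Assess weight, respiration and activity daily against predefined humane endpoints, and lower the dose again if problems emerge late.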